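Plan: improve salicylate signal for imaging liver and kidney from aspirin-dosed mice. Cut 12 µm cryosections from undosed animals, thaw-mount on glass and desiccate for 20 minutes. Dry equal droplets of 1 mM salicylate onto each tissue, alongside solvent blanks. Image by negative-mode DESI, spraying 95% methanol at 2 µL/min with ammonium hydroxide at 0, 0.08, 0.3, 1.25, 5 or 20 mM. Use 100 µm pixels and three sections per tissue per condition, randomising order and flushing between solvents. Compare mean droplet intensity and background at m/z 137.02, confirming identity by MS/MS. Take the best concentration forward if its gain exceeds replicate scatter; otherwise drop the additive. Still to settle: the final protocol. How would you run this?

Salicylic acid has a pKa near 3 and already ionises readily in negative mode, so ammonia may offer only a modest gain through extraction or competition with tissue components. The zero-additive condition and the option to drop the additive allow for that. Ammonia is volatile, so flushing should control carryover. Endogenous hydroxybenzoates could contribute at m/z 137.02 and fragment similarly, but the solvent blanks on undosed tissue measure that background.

Could fourfold steps skip a useful concentration? That happens when a benefit turns abruptly into harm, as it can when an additive alters the crystallisation of a MALDI matrix or reacts with the sample. DESI has no matrix to crystallise, and ammonium hydroxide does not oxidise salicylate. Its effects on pH and ion competition should change gradually, so a series from 0.08 to 20 mM should reveal any worthwhile gain.

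The 1 mM droplets may be richer than dosed tissue, so the exact gain may not transfer. They are equal across conditions and dry among each organ's salts and lipids, however, which makes them reasonable for ranking solvents.

The screen should run as planned, with three sections per tissue per condition. Take the best concentration forward if its gain exceeds replicate scatter, and otherwise drop the additive.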